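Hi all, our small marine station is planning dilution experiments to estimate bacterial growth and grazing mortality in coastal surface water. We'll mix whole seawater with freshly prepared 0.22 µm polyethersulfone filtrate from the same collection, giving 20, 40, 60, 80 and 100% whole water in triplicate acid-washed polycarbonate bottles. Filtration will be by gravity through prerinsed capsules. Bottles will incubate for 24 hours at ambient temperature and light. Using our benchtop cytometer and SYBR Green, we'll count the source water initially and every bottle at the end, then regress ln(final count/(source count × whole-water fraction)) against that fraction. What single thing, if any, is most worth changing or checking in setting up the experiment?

Let's start with what the regression assumes. We read the slope as grazing and the intercept as growth without grazers, so anything else that varies with dilution can pass for grazing. Filtration can rupture cells and enrich the diluent, but gravity flow through prerinsed capsules already keeps that small. Viruses pass the filter, so they start at similar concentrations throughout, and we should simply read the intercept as growth net of viral lysis. Grazing could saturate in rich coastal water, but five levels in triplicate give us a fair chance of seeing the curvature.

Now let's look at the denominator. We never measure the starting count in any mixture, and by calculating it we assume the filtrate is cell-free. Yet some small marine bacteria pass 0.22 µm membranes, and SYBR Green will count them and their descendants at the end. If the filtrate holds a proportion p of the source count and the whole-water fraction is D, we really start with the source count times D + p(1 − D).

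Suppose, for illustration, that p is 0.05. Our 20% bottles then start at 0.24 of the source count, and we credit them with an extra ln(1.2), or 0.18 per day, while the undiluted bottles get nothing extra. That gives us a spurious grazing rate of about 0.2 per day, comparable to what we hope to measure, and it inflates growth too. With p at 0.01, we would be off by only about 0.05 per day. We don't know which is closer for our water and capsules, and triplicates sharing one filtrate would agree nicely either way.

So the risk most worth addressing is that cells in the diluent masquerade as growth and grazing. We should count every bottle just after mixing and use ln(final/measured initial), running the filtrate alongside with the same stain and gates to see how much it contributes.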